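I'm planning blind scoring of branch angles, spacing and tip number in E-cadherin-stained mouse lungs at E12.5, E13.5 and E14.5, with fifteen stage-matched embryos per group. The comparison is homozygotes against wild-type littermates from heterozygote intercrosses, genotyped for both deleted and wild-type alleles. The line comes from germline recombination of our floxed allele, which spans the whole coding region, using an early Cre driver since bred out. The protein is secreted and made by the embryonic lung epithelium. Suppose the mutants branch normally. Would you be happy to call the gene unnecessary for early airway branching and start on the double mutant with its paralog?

A normal phenotype is only informative if the gene is really gone, and this allele leaves little room for doubt. Because recombination passed through the germline, every cell of a homozygote inherits the deletion, so there are no unrecombined epithelial patches secreting enough protein to rescue their neighbors. Removing the whole coding region excludes a truncated or alternatively spliced product. Cre has been bred out, and genotyping for both alleles separates homozygotes from heterozygotes. Staining mutant lungs to confirm that they no longer make the protein would add little.

Secretion does raise the question of another source. No other tissue of the embryo can supply it, but the mother is heterozygous, and some maternal proteins reach the fetus. For that to explain normal branching, this protein would have to circulate, cross the placenta or yolk sac, and arrive in the lung in amounts sufficient to replace local epithelial production. Nothing you describe suggests that. It remains a remote possibility, and breeding from null mothers to exclude it would not alter the case for testing the paralog. Any protein stored in the egg would have been diluted away long before the lung buds form.

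The measurements also suit the claim. Three successive days of tip counts should reveal a transient lag that a single late stage could miss, while angles and spacing would catch altered patterning with a normal number of tips. Stage matching, littermate controls and blind scoring deal with the main sources of spurious differences. Fifteen embryos per group cannot exclude a very small effect, but should expose a defect large enough to make the gene count as required. Compensation by the paralog would not contradict your conclusion, since a gene can contribute to a process and still be dispensable when its relative is present. That is exactly what the next cross tests.

If the mutants branch normally, I would be happy to call the gene unnecessary for airway branching through E14.5 and to start on the double mutant.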